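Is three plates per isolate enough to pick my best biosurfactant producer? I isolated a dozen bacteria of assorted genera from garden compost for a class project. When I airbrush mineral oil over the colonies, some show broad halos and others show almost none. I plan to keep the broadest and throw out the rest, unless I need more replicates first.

Keep them all for now. Halos favor surfactants that move easily over agar, so an active compound that stays at the colony can be missed however many plates you spray. Evidence on how often is thin, so test your whole dozen another way too. Suspend each unsprayed colony in 500 µL of sterile water, vortex for 10 seconds, and set 20 µL on Parafilm. After a minute, compare its diameter with drops of water and 1% SDS. The widest sample drop marks the most active extract, even if its halo was small. Report both measurements.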